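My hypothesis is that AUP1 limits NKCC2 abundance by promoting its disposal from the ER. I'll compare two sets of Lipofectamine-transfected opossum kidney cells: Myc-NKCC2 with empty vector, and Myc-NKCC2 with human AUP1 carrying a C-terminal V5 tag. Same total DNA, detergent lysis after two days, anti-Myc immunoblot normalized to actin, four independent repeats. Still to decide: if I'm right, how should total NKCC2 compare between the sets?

The size of the effect depends on the competition between ER export and disposal. As a rough illustration, if the two rates are normally equal, half of new NKCC2 escapes. Doubling disposal cuts that to a third, lowering both the immature pool and the supply of mature protein by about a third. ER sorting takes minutes to hours, against your 48-hour experiment, and both plasmids arrive together. There is therefore ample time for an effect, with no old store of Myc-NKCC2 to mask it.

I did wonder about the tag, because AUP1 recruits the ubiquitin-conjugating enzyme UBE2G2 through its C-terminal region. However, V5 adds only about 14 residues, plus any linker, to a protein of roughly 410, and that binding relies on a helical surface that a short extension should leave available. The tag would have to largely disable AUP1 or give it a new degradative activity to change your answer. Neither is likely, although untagged AUP1 would be a simple later confirmation.

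Capacity could also run out. Extra AUP1 might outnumber its partners in the disposal machinery, or its expression might compete with NKCC2 synthesis in a way that empty vector does not. At ordinary plasmid doses, I would expect limited partners mainly to cap the effect. Reversing it would require enough excess AUP1 to pull working complexes apart, and nothing here points to that. Competition from one modest-sized protein is likewise likely to be smaller than a substantial change in disposal.

If you are right, total Myc-NKCC2 relative to actin should be lower with AUP1-V5 than with empty vector. Sum the immature and mature bands, and expect both to fall, since less protein survives to reach the Golgi. The hypothesis does not fix the size of the drop. A cycloheximide chase with and without a proteasome inhibitor would then test whether faster disposal explains it.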